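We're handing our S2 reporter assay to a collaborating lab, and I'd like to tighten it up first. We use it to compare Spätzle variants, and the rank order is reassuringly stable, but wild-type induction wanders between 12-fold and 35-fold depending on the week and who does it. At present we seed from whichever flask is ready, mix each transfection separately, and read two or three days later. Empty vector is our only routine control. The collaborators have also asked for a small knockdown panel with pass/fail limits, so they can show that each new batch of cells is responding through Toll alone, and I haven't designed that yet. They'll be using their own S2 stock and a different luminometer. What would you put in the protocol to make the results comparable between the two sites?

Report every variant as a percentage of wild type on the same plate, after subtracting empty vector from the firefly/Renilla ratios. That travels much better than fold induction. I'd specify the following.

1. Standardise the cells, your likeliest source of drift. Split three days before seeding, plate a fixed number at over 95% viability, and retire cultures after about 20 passages. Send frozen vials, because S2 stocks differ.

2. Use shared plasmid preps, one master mix and a fixed read time, say 72 hours.

3. Put empty vector, wild type and a weak variant on every plate in triplicate, at a subsaturating dose.

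4. Qualify cell batches with GFP, Toll, MyD88 and imd dsRNAs. Provisionally, require Toll and MyD88 to remove at least 80% of induction, and imd to stay within 30% of GFP. Confirm that imd dsRNA blocks an E. coli-induced Attacin or Diptericin response, or its lack of effect means little. Avoid Relish as the unaffected control, or you could fail good batches. Spätzle-induced Drosomycin in S2 cells can need Relish as well as Dorsal, without upstream Imd signalling. This varies between labs, so check it once in each site's stock, outside the pass/fail limits.

5. Accept plates with at least tenfold induction and CVs under 20%, and establish each luminometer's linear range with a lysate dilution series.

Finalise the limits after both sites have run the same variants three times. If you disagree, swapping frozen lysates will separate reader differences from culture differences.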